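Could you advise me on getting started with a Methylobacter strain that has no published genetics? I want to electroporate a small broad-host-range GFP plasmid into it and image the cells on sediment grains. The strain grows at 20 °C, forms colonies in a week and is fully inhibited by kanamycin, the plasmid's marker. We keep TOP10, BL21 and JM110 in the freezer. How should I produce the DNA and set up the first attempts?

Natural resistance often spoils selection in environmental strains, but your strain's sensitivity to kanamycin settles that.

The open issue is that you must choose a manufacturer for the DNA without knowing what the recipient tolerates. Bacteria methylate plasmids as they copy them, and the resulting pattern can make the difference between colonies and none in another species. Restriction is the probable reason, and it can work in either direction, against marked DNA or against unmarked DNA.

Your three strains would give three different products. TOP10 adds Dam and Dcm marks, BL21 has Dam without Dcm, and JM110 has neither. Pick one blindly and you could spend months changing voltages for DNA that never had a chance.

Many people would reach for JM110, but methanotrophs give reason to hesitate. For Methylotuvimicrobium alcaliphilum, plasmid should come from Dam⁺ Dcm⁺ E. coli, and omitting Dcm or both marks can leave the plates bare. Its relative M. buryatense can reject even Dam⁺ Dcm⁺ DNA, so treat TOP10 as a candidate for your strain and test it.

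Purify the plasmid from all three hosts. Pulse equal amounts into one batch of cells under identical settings, with a no-DNA control, and do this about three times. Confirm colonies by PCR. If all three fail, try conjugating the plasmid in, reisolating it and pulsing that. Fix the best source before you tune buffers, voltage or recovery.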